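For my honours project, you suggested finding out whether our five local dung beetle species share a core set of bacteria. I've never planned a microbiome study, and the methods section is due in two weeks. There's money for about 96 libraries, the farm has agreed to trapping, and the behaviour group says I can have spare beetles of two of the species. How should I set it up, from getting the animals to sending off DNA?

I'd sequence 16 individuals per species, leaving 16 libraries for six extraction blanks, two PCR blanks, two mock communities and six dung samples. Trap all five species at the farm over the same few weeks. Use the behaviour group's beetles for dissection practice, since different housing and diet would confound your species comparison.

Set live pitfall traps at four or more locations, with dung wrapped in mesh so beetles can't feed on it, and empty them daily. Record trap, date and sex, and collect fresh dung to see which bacteria might simply be food. Hold beetles individually without food for a standard 24 hours, then freeze at −80 °C, or use 95% ethanol for all of them if freezing is impractical.

Rinse each beetle, remove the whole gut with sterile tools and keep the body as a voucher. Extract with a bead-beating soil or faecal kit, mixing species across batches with a blank in each. Test a few practice extracts by PCR first, then quantify by Qubit and send frozen DNA for 16S V4 sequencing, aiming for at least 20,000 reads each. Ask the facility now for its volume and concentration requirements.

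Define your core in the methods, for example as variants found in at least 75% of individuals in every species. If one species proves scarce, ten individuals is still workable.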